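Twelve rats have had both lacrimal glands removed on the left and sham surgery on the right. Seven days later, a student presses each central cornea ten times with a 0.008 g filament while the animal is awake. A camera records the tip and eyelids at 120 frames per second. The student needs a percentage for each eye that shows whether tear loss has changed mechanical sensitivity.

Calculate sensitivity from blinks that begin while the filament is pressing, and tally release blinks separately. This follows from how a touch unfolds.

Every application offers two occasions to blink, one between contact and lift-off and another immediately afterward. The N valid applications therefore divide into pressure only (P), release only (R), both (B), and neither. Counting any blink gives:

Combined score = 100(P + B)/N + 100R/N.

Only the first term measures the response to pressure. A week after excision, it can drop below sham while the second term grows. Whenever that growth exceeds the drop, a less responsive eye appears hypersensitive. A fixed window from contact cannot reliably separate the terms, because lift-off time varies.

So mark contact and lift-off on each clip, and assign closures by their first frame. Blinks that dislodge the tip belong to pressure. Try half a second for release, checking against equally long unstimulated footage that spontaneous blinks rarely intrude.

Report both terms and their sum. The reversal rests on thin evidence, and these three numbers will show whether it occurs here.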